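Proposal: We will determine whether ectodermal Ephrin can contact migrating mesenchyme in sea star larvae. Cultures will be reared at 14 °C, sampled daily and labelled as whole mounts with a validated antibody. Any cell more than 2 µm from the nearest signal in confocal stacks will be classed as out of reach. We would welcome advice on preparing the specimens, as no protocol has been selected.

Review: Your classification treats a gap in a processed specimen as a gap in the animal. Chemical preparation can create such absences, because it alters some components much more than others. X-ray work on muscle offers a warning: after embedding in one methacrylate resin, collagen peaks can disappear although filament peaks remain. Why is unknown, and toughness would have predicted the reverse.

Here I would worry about anything that bridges the gap. Sea urchin ectoderm carries most of its Ephrin signal on cytonemes, basal projections reaching 15 µm. Methanol and formaldehyde in seawater or ordinary buffer lose them, yet the ectoderm stains persuasively. If sea stars are similar, which needs checking, you would class contacted cells as out of reach.

I recommend piloting the method that preserves urchin cytonemes, 20 minutes in PEM fixative. Try fresh 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8, adding at least 20 volumes to well-drained larvae. Compare it with seawater formaldehyde by phalloidin staining, and image live larvae expressing membrane GFP. Adopt PEM if it retains the basal projections seen in life.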